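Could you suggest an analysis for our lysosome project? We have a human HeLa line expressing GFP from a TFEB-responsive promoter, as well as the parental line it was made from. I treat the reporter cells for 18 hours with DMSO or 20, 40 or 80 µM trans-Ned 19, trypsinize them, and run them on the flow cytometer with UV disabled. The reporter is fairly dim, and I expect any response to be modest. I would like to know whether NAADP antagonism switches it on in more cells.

Most people would draw a gate on the DMSO control and paste it onto the treated samples. Here that could create the response you are looking for. Trans-Ned 19 is fluorescent, and its signal can reach the GFP detector even with UV disabled. Higher doses can carry more negative cells across the line, just as consistently in each repeat. A dim reporter is especially exposed to this error.

The evidence comes from one laboratory, and I cannot tell you the size of the shift in HeLa cells. Your parental line lets you measure it.

1. Plate parental and reporter cells together in separate wells. Give both lines DMSO and all three concentrations for 18 hours, then trypsinize, wash and acquire them identically.
2. Keep the UV laser and its channels unused. Inspect treated parental cells in every other detector, including the one for your viability dye.
3. Set four GFP cutoffs, each at the 99.5th percentile of live, single parental cells in one condition. Judge the 20 µM reporter cells only against the 20 µM parental cutoff, and likewise for the rest. This is the step that protects your conclusion.
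4. As a check, apply the DMSO cutoff to both lines at each dose. Call the positive fraction f in parental cells and p in reporter cells. The true fraction is approximately (p − f)/(1 − f), assuming real positives clear the cutoff, and it should roughly agree with step 3. If f climbs as much as p, background could explain the response.
5. If you report brightness, subtract the same-dose parental median on a linear scale, since positive cells also carry compound.
6. Track proliferation, and confirm any surviving effect by qPCR of TFEB targets and with a different antagonist. BZ194 is an option, at roughly tenfold higher concentrations.

If the parental cells do not shift at any dose, you can return to a single gate.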